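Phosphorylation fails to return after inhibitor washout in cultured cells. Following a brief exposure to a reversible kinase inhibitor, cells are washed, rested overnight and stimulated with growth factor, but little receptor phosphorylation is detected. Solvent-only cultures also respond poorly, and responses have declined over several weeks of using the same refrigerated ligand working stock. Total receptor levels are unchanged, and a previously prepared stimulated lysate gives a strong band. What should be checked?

Check the growth factor first, as the refrigerated working stock has probably lost activity. Dilute ligands degrade and adsorb to plastic over weeks, which fits the gradual decline. The poor response in solvent-only cultures argues against inhibitor carryover, while the strong control band shows that detection works.

The quickest test is to leave out the inhibitor and washout and compare no ligand, old stock and freshly reconstituted ligand on serum-starved cells. Use a dose and time that previously worked, typically 50 to 100 ng/mL for 5 to 10 minutes at 37°C. Blot for phosphorylated and total receptor plus phospho-ERK or phospho-AKT, with the earlier positive lysate alongside.

- If only fresh ligand works, discard the old stock. Reconstitute as the supplier directs, usually at about 100 micrograms per mL, with 0.1% BSA as carrier. Freeze single-use aliquots in low-binding tubes at -80°C and dilute on the day.
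- If downstream signaling responds but receptor phosphorylation stays weak even with fresh ligand, suspect dephosphorylation during harvest, which the old lysate doesn't control for. Make fresh lysis buffer with 1 mM activated orthovanadate and work on ice, or lyse directly in hot SDS sample buffer.
- If neither ligand produces any response, check the cells. Test for mycoplasma, thaw an earlier passage, and stimulate at 70 to 80% confluence. If those also fail, try another ligand lot.

Once stimulation is restored, repeat the washout with three washes in warm medium, including unwashed, washed solvent-only and continuous-inhibitor controls. A weak response in washed solvent-only cells would then implicate the handling or overnight rest, so wash more gently or shorten any starvation. Only if those cells recover while inhibitor-treated cells don't is drug retention worth pursuing, using longer washes in medium containing serum or BSA.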